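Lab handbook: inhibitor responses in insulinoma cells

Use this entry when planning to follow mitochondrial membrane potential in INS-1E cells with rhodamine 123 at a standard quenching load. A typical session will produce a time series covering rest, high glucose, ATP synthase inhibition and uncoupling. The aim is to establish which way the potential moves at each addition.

1. **Read oligomycin responses from mitochondria-free nuclear regions.** These follow cytosolic dye. At high glucose, oligomycin lowers the mitochondrial fluorescence that quenching supposedly fixes, so whole-cell outlines report a false hyperpolarization.

2. **Resolve the organelles.** A 60×, NA 1.4 objective at 0.18 µm per pixel lets you separate the compartments.

3. **Record baseline, glucose, 2 µg/mL oligomycin and 1 µM FCCP.** Substitute vehicle for oligomycin in another well to account for drift.

4. **Follow mitochondrial brightness separately,** for example by spatial high-pass filtering. This exposes the dimming.

5. **Place nuclear regions using a maximum projection of all mitochondrial frames.** Mitochondria move, so one frame cannot show that an area stays empty.

6. **Measure unfiltered, background-subtracted images.** Filtering would remove the diffuse signal you need.

7. **Verify a nuclear fall with glucose and a rise with FCCP.** These show that the readout works. Without them, change to calibrated TMRM.

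8. **Judge against vehicle.** Extra decline in both nuclear and whole-cell signals supports hyperpolarization. If the nucleus stays flat, record that no overall hyperpolarization was detected.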